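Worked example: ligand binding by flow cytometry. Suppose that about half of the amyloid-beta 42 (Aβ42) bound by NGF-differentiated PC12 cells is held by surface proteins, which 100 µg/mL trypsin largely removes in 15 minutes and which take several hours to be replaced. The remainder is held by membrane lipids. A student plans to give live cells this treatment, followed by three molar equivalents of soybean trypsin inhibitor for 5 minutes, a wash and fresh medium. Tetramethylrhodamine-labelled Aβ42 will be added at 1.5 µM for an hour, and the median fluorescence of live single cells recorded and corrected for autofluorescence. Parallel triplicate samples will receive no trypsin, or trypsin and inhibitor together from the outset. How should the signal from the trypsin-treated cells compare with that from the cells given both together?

Let's start with what we measure, which is rhodamine associated with each live cell, whether on proteins, on lipids or internalized. Trypsin removes most of the protein sites, and an hour is too short to replace many. When we add trypsin and inhibitor together, the enzyme is blocked and both kinds of site remain.

Could leftover trypsin mimic site removal by cutting our Aβ42? The peptide has cleavage sites, and we start with roughly 4 µM enzyme. However, we add a threefold excess of a tight inhibitor, wash and replace the medium. Substantial digestion would require active enzyme to survive all three steps, which is unlikely, and our control receives the same reagents.

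Could uptake or aggregate sticking hide the difference? Either could narrow it, but uptake of bound peptide should broadly follow binding, and fluid uptake at 1.5 µM should be comparatively small. If surface proteins contributed nothing, we would see roughly equal signals in all three groups.

We should therefore expect trypsin-treated cells to give roughly half the corrected median fluorescence of cells given both together, or slightly more because removal is incomplete. The remainder mainly reflects lipid binding, and the combined control should resemble untreated cells.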